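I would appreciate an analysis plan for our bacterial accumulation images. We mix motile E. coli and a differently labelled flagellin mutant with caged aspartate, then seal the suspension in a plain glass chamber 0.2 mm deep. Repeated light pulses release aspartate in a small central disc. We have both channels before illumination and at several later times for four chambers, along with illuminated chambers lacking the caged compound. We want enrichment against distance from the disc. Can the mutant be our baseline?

Yes, the mutant is a suitable baseline. Non-swimmers become misleading when cells are added around an existing gel plug, where they can leave an empty band. The probable reason is a stagnant layer of cell-free liquid that only swimmers cross within the assay. Your source is created by light inside a suspension that is already in place, so no such layer separates it from the cells.

You can proceed in the ordinary way.

1. Define the source boundary from the illuminated disc, and use the same boundary for both channels.
2. Draw concentric rings about 10 µm wide and count each strain in them. Divide by ring area, since outer rings cover more of the image. Treat the disc itself as one further region.
3. Divide each strain's densities by its own mean far from the disc. This corrects for unequal numbers in the mixture.
4. Calculate enrichment as E(r) = [S(r)/S(far)]/[N(r)/N(far)], where S is swimmer density and N is non-swimmer density. Merge adjacent rings wherever counts are too small for a steady ratio.
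5. Apply that calculation to the frames taken before illumination. They should give values near one and will show how much scatter comes from counting alone.
6. Repeat it for the chambers without caged compound. Light can itself affect swimming, so compare these with the experimental chambers at identical times and exposures.
7. Produce one curve per chamber at each time, then report the mean and variation across chambers. Rings within a chamber are not independent replicates.

Attraction will appear as enrichment that develops near the disc after release and exceeds the light-only response. You do not need another reference strain to make this measurement.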